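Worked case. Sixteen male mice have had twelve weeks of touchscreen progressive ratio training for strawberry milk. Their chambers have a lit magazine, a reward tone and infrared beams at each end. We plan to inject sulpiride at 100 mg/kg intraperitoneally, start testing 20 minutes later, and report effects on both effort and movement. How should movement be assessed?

Begin by asking which candidate measures have been shaped by training. A familiar action triggered by a cue probably needs less dopamine signalling than movement the animal starts unprompted, so partial blockade can spare the first and reduce the second. Here, fetching milk and returning to the screen are both familiar routines. Timing them would underestimate suppression and could produce a false report of normal movement.

Predict the two classes of behaviour separately. With this regimen, expect breakpoint, collection latency and post-reinforcement pause to hold while beam-break rates fall, very roughly by 30%. Run dedicated vehicle sessions, and divide counts by session duration because each mouse stops in its own time. Analyse the front and rear beams individually. If both rates decline, report an active drug that reduces locomotion, even when every task measure is intact.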